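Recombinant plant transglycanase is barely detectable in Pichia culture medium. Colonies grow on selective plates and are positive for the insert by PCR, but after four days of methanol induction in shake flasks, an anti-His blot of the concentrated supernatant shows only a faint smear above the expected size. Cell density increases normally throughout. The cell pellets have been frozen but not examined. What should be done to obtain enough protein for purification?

My best bet is that some protein is being secreted, but uneven glycosylation spreads it into a smear. Treat the concentrate with Endo H or PNGase F and blot it beside untreated sample, empty-vector medium and a His-tagged standard. Include lysate from your frozen pellets, both soluble and insoluble fractions. Assay the medium too, since activity can reveal enzyme that has lost its tag.

If the smear collapses to a good band and the medium is active, scale up. Exchange into binding buffer at pH 7.5 to 8 before nickel chromatography, because acidic medium binds poorly.

If the signal stays weak, screen 20 to 50 colonies by activity, including some selected at higher antibiotic concentration, as clones vary enormously. Induce in BMMY at pH 6 and 20 to 22°C, using baffled flasks no more than a fifth full and 0.5 to 1% methanol daily. Sample each day. Smaller fragments or an early peak suggest proteolysis, so add 1% casamino acids and harvest sooner.

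If most protein is in the cells, folding or secretion is limiting. Induce cooler, check that the plant signal peptide was removed if you use the alpha-factor leader, and try another leader or coexpressed protein disulphide isomerase.

Should yields remain poor, try a codon-optimised gene, then transient expression in Nicotiana benthamiana.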